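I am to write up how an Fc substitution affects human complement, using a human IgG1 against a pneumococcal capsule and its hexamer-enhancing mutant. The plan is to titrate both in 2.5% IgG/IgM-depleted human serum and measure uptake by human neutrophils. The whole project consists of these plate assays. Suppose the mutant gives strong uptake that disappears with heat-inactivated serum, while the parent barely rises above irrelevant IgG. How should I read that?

Most people would first read this as the mutant making better use of human complement. I would hesitate if I were predicting protection in mice, because a parent that looks nearly inactive in dilute human serum can work in mouse serum and protect the animals. But my question concerns human complement, and I am measuring in human serum, so no inference crosses species. I'll confirm in 5% normal human serum and, if the gap holds, report that the mutant drives more complement-dependent uptake under these conditions.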